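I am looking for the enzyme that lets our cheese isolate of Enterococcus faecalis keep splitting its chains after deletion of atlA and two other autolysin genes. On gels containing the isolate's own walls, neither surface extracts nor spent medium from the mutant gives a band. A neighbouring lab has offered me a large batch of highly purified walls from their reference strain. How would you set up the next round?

I would put the effort into a ΔponA ΔpbpF ΔpbpZ derivative of your isolate. Without class A penicillin-binding proteins, its walls are less cross-linked and probably fall apart after cutting that leaves normal walls standing. The borrowed walls could actually lower your sensitivity, because hydrolases can prefer their own strain.

Grow the derivative and its parent to OD600 0.3 or so, wash them and autoclave them. Treat half of each batch with trichloroacetic acid and wash again. Taking off wall polymers can either destroy or improve digestion, so pour all four substrates separately at about 0.2% weight/volume.

Run extracts and 20 µL of overnight medium from the isolate and the autolysin mutant. Incubate the gels in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton at 37°C for 72 hours, then stain with 1% methylene blue in 0.01% potassium hydroxide.

Follow any band with mass spectrometry, deletion, complementation and a solution assay of purified protein. The precedent is just one enzyme, so let the parental gels show what you gain, and treat blanks as inconclusive.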